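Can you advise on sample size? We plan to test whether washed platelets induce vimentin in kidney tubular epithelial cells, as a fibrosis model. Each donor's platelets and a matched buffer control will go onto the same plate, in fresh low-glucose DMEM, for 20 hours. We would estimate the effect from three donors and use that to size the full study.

Plate-to-plate variation would worry most people, but your paired layout handles it.

Your estimate, however, depends on an activatable ingredient staying unspent until it arrives. If the surrounding solution sets it off, the pilot measures a diminished effect, and the power calculation inherits that error.

Low-glucose DMEM still contains about 1.8 mM calcium. With tumor cells, this can suppress platelet-driven EMT expression, probably because platelets activate on the way down. Kidney cultures may behave likewise, in which case you'd recruit too many donors or abandon a real effect.

Make the pilot a test of that suspicion. Split each donor's platelets across 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA, added to the wells just ahead of them. The carcinoma window is narrow, with enhancement around 2 mM and near-total loss beyond 3 mM. Reject doses that loosen tubular junctions or alter baseline vimentin or a TGF-β control. Then take the best remaining condition, even if that proves to be zero EGTA, and calculate sample size from a fresh run of it, since the best of six tends to overstate the effect.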